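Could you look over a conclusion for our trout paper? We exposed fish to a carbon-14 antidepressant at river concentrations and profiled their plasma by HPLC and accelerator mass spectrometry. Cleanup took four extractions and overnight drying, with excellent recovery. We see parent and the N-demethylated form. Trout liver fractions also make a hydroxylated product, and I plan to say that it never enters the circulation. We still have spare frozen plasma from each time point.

Hold that sentence until you have tested the spare plasma. Your cleanup could convert the hydroxylated product into the demethylated one while retaining all the radioactivity. Thaw aliquots from each time, do one cold protein precipitation, skip drying, and run high-resolution LC-MS immediately beside your existing extract. Seek parent plus 15.995 Da, matching retention and fragments to the liver product. If only the fresh samples contain it, report it as circulating, without a concentration, and flag the demethylated peak as possibly inflated. This artifact is thinly documented, so let your own comparison decide.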